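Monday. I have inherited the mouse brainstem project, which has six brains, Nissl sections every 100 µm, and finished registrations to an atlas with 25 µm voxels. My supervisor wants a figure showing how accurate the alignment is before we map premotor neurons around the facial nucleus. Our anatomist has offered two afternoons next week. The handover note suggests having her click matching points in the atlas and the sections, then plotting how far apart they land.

An anatomist's click is itself a measurement, and it can be off by several times as much as the registration. The suggested plot, target registration error (TRE), could thus be mostly a picture of her marking. Would a second pass help? It would show scatter, but if she always places a nucleus's pole two sections too far back, she will agree with herself perfectly.

So I need known truth, and part of her time must go to a stack I make from the atlas.

First I'll get about 20 well-separated 3D atlas landmarks from her. I'll reslice at our usual oblique angle, 100 µm apart, throwing out partial slices at the ends. Each slice gets a random rotation and shift (up to 2.5° and 10 pixels until I've matched our mounting), a nonrigid warp borrowed from the real registrations, and altered contrast. Every transform gets saved.

Then I'll register it with our existing settings, angle and plane search included. She'll mark it unregistered, plus several real brains, finding the sections unaided, with transforms and results hidden.

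For the script, G is the true mapping into the atlas, T the estimated one, a the landmark, s its true spot on the nearest slice, and h her click. If |G(s) − a| exceeds 50 µm, half our spacing, I have a bug. Otherwise I compute annotator error |G(h) − a|, algorithm error |T(s) − G(s)| and combined TRE |T(h) − a|, all in 3D and multiplied by 25 µm.

The figure will show these three distributions alongside each real brain's TRE, captioned as annotator and algorithm error together. Real TRE near her error probably means we can't see anything finer. Real TRE far above it sends me to the overlays, looking for misregistration or ambiguous anatomy. I won't subtract, since the conditions differ and the remainder would be noisy.

The caption must also call the algorithm's simulated error optimistic. My stack has no tears, matches the atlas anatomically, and contains only warps we can model.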